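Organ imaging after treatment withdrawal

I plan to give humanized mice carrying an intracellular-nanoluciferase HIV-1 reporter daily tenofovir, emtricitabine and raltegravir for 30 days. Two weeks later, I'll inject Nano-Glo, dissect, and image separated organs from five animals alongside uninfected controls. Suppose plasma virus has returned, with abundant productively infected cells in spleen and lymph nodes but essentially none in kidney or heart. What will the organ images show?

Your images depend on where enzyme and substrate meet, so I'd first consider light arising away from infected cells. Furimazine gives a little background without luciferase, and dying cells can release nanoluciferase, which is stable and small enough to reach the kidney. To mislead you, either source would have to rival a lymphoid organ full of productively infected cells. Substrate background is normally far below that, and your uninfected controls measure it. They won't measure released enzyme, but your reporter is intracellular, so leakage should be small and diluted through the circulation. Enzyme made before treatment should also have largely cleared over six weeks.

I'd also consider whether the rebounding virus still carries the reporter, since HIV can lose inserts during prolonged replication. Therapy largely halts that replication, however, and the rebound comes from archived proviruses with only two further weeks to spread. Partial loss would dim the signal, while erasing it would require nearly all the rebounding virus to lack a working reporter. That is mainly a concern after a long untreated infection, and an unexpectedly dark spleen in a viraemic animal would be the reason to check the insert.

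Finally, haemoglobin absorbs nanoluciferase's blue light, so the spleen will under-report its burden relative to a small, pale lymph node. Imaging separated organs removes the overlying tissue, and abundant infected cells near the surface should still give ample signal if you image promptly at a consistent time after injection.

I expect clear, possibly patchy luminescence from the spleen and lymph nodes, with kidney and heart at or near the uninfected controls. Brightness will vary among the five animals, but the pattern should correctly identify the lymphoid organs as sites of productive infection after withdrawal. It won't give exact cell numbers across organs, reveal latent infection, or establish where rebound first began.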